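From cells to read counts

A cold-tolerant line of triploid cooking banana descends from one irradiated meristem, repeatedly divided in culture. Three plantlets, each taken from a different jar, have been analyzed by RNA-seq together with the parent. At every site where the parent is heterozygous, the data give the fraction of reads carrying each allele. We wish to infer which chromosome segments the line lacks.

The founding meristem was multicellular, so each plantlet has its own proportion f of cells carrying a given deletion. An allele unique to the affected copy averages 1−f copies per cell out of 3−f, giving an RNA fraction near (1−f)/(3−f). Plantlets with f = 1 and f = 0 thus yield 0 and 1/3. Their average, 1/6, looks heterozygous, and requiring agreement rejects the deletion however common it is. Hence we reserve agreement for point markers, scan each plantlet against the parent for regional losses, and genotype DNA from dozens of plants and several organs.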